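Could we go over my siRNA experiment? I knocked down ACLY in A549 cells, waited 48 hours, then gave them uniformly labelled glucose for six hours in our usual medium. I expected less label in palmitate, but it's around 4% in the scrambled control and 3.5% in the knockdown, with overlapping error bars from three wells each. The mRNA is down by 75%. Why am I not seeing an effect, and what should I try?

My best bet is that labelling is too low to reveal a difference. Six hours barely dents the existing palmitate pool, and serum supplies unlabelled fat, so even active synthesis can add little above natural 13C. Check your 4% against unlabelled cells. Try 24 hours in delipidated serum, with labelled glucose replacing all the ordinary glucose. Correct for natural abundance and fit the isotopologue distribution, since ACLY loss may lower acetyl-CoA enrichment more than synthesis. If enrichment stays near background, count fatty acid radioactivity after feeding 14C-glucose, which has negligible background.

Next, enough protein may remain despite the mRNA drop. Blot at 48, 72 and 96 hours, and label when it is lowest.

Cells can also bypass ACLY using acetate through ACSS2, which a parallel 13C-acetate well would reveal. Dialysed serum reduces that supply.

Include an ACLY inhibitor such as BMS-303141, and run three independent transfections. If the inhibitor works but siRNA doesn't, change siRNA or use CRISPR.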